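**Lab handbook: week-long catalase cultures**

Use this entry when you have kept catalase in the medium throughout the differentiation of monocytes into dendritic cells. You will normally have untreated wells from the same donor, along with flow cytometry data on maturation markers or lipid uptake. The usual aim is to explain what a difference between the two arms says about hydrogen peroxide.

1. Measure medium H₂O₂ with Amplex UltraRed and peroxidase to confirm scavenging.
2. Measure CellROX in the same cultures, because cells can brighten after days in catalase, apparently by making more oxidant. Subtract each arm's unstained background and calculate treated/untreated medians per donor.
3. Culture both arms with vehicle or MitoQ, titrated from 20 nM for lower signal and preserved viability, to test causation. Reversal implicates increased intracellular oxidants, while mimicry or enhancement suggests loss.
4. Report the direction you observe as an "oxidant signal", since prior evidence is sparse and CellROX is nonspecific.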